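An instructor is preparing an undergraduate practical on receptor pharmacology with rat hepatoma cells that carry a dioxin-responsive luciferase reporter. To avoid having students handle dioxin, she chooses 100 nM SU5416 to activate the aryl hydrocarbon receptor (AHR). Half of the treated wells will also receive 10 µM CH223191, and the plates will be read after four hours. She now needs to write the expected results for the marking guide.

The usual prediction is that a hundredfold antagonist excess will silence the reporter, but this overlooks ligand selectivity and potency.

**What should she expect?** The combination should read near SU5416 alone, because SU5416 largely escapes CH223191 in short hepatoma assays.

**Would that exclude AHR?** No. SU5416 still requires the receptor, which she can test by comparing AHR-deficient and wild-type cells.

**What should she do before class?** Evidence is limited and labs' results are mixed, so she should titrate the antagonist against SU5416 herself, with trained staff running 1 nM TCDD as the blockade control.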